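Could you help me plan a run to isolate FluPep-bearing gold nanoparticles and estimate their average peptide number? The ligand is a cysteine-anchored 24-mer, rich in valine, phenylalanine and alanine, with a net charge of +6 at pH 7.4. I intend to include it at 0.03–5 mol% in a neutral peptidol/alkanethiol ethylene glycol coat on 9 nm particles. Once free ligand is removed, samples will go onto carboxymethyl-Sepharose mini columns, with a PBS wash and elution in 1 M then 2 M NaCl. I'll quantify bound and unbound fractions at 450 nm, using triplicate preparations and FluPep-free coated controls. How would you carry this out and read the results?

Retention should identify particles carrying at least one positively charged FluPep. Equilibrate the columns in PBS, load well below capacity, and collect the flow-through, wash and both salt eluates. Multiply each blank-corrected A450 by its fraction volume, and check the total against the load.

The hydrophobic residues could in principle cause sticking unrelated to charge, which FluPep-free controls would not reveal. However, Sepharose is very hydrophilic agarose, and this resin has no added hydrophobic groups. High salt also strengthens hydrophobic binding, so release by NaCl with good recovery will itself confirm ion exchange.

You can therefore read the separation as intended. With controls passing through, pool the eluates as the bound fraction, f. Assuming random incorporation and that one peptide suffices for binding, the mean number per particle is −ln(1 − f), and the mean among bound particles is that value divided by f. Thus 10% bound means nearly all retained particles carry one peptide, while 63% means one per particle overall. Above roughly 90% bound, extrapolate from the lower loadings.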